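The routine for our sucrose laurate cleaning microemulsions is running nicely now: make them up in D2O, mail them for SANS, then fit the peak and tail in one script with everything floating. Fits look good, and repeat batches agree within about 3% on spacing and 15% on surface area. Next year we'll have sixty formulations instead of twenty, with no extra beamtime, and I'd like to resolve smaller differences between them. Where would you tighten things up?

I'd tighten the tail analysis first. With everything floating, background, interface roughness and Porod amplitude trade off against each other, which probably explains much of your 15%.

Fit the peak separately, then fix the background independently if possible, or get it from the slope of Iq^4 against q^4, checking that it tracks hydrogen content. Use a consistent tail window and share one roughness value t across formulations with similar films. Dividing the Porod constant by the invariant also cancels calibration and cell thickness errors, provided you know the volume fractions and cover enough q. Try this on your existing repeats, since it costs no beamtime.

Bulky sucrose headgroups may add tail scattering that lowers t and inflates the area even in good fits, so label both as apparent. Have the script check for a plateau in background-subtracted Iq^4 exp(q²t²), and withhold both if there isn't one. For bicontinuous samples, also flag areas per volume well above 14φ(1-φ)/d, where d is the spacing and φ is oil's share of the oil plus water volume.

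Next, find out where the remaining scatter arises by measuring one batch in three cells alongside three independent batches. If the batches vary more, weigh from larger stocks, keep to one surfactant lot, because ester composition varies, and standardise the time before measurement. If the cells vary as much, look at filling, sealing and temperature.

To fit in sixty, ask for old data to be reduced using a third of the counts, or simulate the extra noise. Microemulsion peaks scatter strongly, so you can probably shorten those runs and protect the high q time. Drop any detector setting that doesn't change the results.

Finally, randomise the run order, include a reference formulation in every shipment, and reserve triplicates for the closest comparisons, since single samples must differ by nearly three standard deviations to be convincing. Judge those mainly on spacing, your most dependable number.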